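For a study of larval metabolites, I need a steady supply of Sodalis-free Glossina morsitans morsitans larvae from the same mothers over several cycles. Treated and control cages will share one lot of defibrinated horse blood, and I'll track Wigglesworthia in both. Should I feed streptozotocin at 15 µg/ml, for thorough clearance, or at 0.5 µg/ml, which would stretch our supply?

Best answer: Variation in diet is the standard headache in metabolite work, but a single blood lot settles it.

You are weighing thoroughness against cost as though more drug were harmless so long as the essential symbiont survived. Yet selectivity among bacteria tells you nothing about what their host can tolerate, and your design needs that host to keep producing.

On the higher dose, Wigglesworthia would track the controls while each mother gave you one larva at most. Your series would end at its first time point.

Choose 0.5 µg/ml. Anywhere from 2.5 to 20 µg/ml, the ovaries degenerate and deposition stops after the first cycle despite normal Wigglesworthia, probably from direct toxicity. The low dose sustains fecundity and still gives Sodalis-free offspring when fed continuously, so include it in every meal from emergence, roughly every 48 hours, and carry on through pregnancy. In each cycle, compare larvae per surviving mother with controls, and reserve some offspring to verify clearance by qPCR and culture.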